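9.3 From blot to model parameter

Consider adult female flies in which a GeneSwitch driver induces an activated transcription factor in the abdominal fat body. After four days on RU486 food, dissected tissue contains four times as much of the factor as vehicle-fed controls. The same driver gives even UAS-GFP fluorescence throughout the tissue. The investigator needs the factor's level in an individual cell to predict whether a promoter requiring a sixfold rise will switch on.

The prediction depends on how many cells share the extra protein. GFP marks driver activity, yet another protein under the same control can accumulate in only a minority of cells. The frequency and cause of this behavior are unsettled, so each construct needs checking.

Immunostain the factor in induced and control fat bodies, matching age, dose and duration to the blot. Locate every cell with a DNA stain and measure unsaturated, background-corrected signal. A shift of the whole population justifies using the bulk ratio, B. Otherwise, score the fraction f above a control-derived threshold in each fly.

For cells of similar size and baseline, with nonresponders unchanged, the responders' mean is R = 1 + (B − 1)/f. Supposing f = 0.3, the fourfold blot implies elevenfold induction in responders. Their mean clears the promoter's requirement, although the bulk value predicts no activation anywhere.

Model the two groups separately and weight their outputs by abundance. Bootstrap biological replicates, vary the threshold and compare R with the images. Unseen weak induction biases R upward, and adhering unresponsive tissue biases it downward.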